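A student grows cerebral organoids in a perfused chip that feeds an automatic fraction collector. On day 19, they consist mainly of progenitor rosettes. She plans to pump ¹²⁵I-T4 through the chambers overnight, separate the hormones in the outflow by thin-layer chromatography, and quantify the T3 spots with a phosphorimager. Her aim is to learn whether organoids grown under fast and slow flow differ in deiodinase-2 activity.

**Would outflow without T3 show that the enzyme is absent?**
No. Young organoids can have active enzyme without releasing detectable product. Retention is one possible, unproven reason.

**What should she assay instead?**
She should sonicate age-matched organoids, incubate them at 37°C with tracer, and chromatograph a methanol extract of the whole mixture. Starting conditions for measuring enzyme capacity are 2 nM T4, 20 mM dithiothreitol, and 1–3 hours.

**What else belongs in the tube?**
She needs unlabeled T3, initially 10 nM, because deiodinase-3 could otherwise consume the radioactive product.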